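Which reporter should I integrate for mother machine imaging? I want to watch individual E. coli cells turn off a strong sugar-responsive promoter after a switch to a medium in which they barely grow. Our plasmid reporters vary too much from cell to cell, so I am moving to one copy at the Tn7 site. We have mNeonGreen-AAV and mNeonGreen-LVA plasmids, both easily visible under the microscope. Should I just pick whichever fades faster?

Build mNeonGreen-ASV first. Visibility on a plasmid does not predict visibility at one copy, where either of your degradation tags can push the signal down to autofluorescence. That loss happens inside the cell, so it affects microscopes as well as plate readers. ASV is nominally slow, but mNeonGreen is unusually responsive to tags, so expect a half-life of an hour or so. LVA can also increase the cell-to-cell variation you are trying to escape.

Your host needs ClpXP. Image the new strain beside an untagged Tn7 insertion and nonfluorescent cells, checking both brightness and variability. If tagging alone makes it invisible, you need more expression or less degradation.

Assuming your cells are sensitive, flow in chloramphenicol and spectinomycin and image every ten minutes for three hours with matched exposures. Use background-subtracted intensity per cell area in place of normalizing to optical density, and find when tagged divided by untagged halves. Repeat in both media, then confirm a known shutoff.

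Reports are not uniform across labs, and long starvation is uncharted, so do this calibration before interpreting any traces.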